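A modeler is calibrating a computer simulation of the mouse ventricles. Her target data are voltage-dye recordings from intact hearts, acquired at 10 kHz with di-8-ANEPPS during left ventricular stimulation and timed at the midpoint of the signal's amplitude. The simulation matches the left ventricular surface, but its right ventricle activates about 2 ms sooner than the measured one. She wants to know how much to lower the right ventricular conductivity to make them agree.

**1. What should she examine before changing the conductivity, and why?**

She should examine lightly filtered upstrokes for a quick rise followed by a slower climb, and plot where these occur. The thin right wall probably lets septal fluorescence through. This second phase enlarges the signal and puts its midpoint roughly 2 ms late, enough to explain her entire mismatch.

**2. How should she rebuild the target map?**

She should differentiate every trace with a Savitzky–Golay filter, choosing the narrowest window that yields a steady peak. The time of that peak, which must lie on the quick rise, becomes the activation time. Subtracting the new map from the old shows where the result depends on the criterion.

**3. If 1 ms of mismatch persists at two-phase sites, should she fit it?**

She should not fit it yet, because derivative timing leaves about half the bias. Its exact size is poorly established and may vary between rigs. She can measure it as the mean optical time around a unipolar electrode minus the time of that electrode's steepest downstroke, summarized by region and upstroke shape.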